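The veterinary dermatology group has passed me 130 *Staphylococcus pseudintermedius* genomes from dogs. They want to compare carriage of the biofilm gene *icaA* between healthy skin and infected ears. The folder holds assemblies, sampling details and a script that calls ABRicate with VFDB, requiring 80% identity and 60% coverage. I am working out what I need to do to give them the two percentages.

A gene can be listed in a database and still be represented only by another species' version, too different to match at the chosen threshold. Every carrier can then disappear together. For *Yersinia enterocolitica ail*, this very screen can miss all carriers while picking up other virulence genes and *ail* in *Y. pseudotuberculosis*. Divergence probably explains that, although it has not been tested directly, and I cannot assume the same failure here.

So I will see who donated the *icaA* entry. If it is *S. aureus*, success on an *S. aureus* genome would prove little about the dog isolates. The deciding test is an established *S. pseudintermedius* carrier, run through the untouched script. Without a hit there, I cannot interpret any negative.

Afterwards I will confirm the calls by annotating with Bakta and aligning candidates against *S. pseudintermedius icaA*. Simply relaxing identity could admit other glycosyltransferases, so my thresholds must distinguish known positives from negatives. I will calculate the percentages from confirmed calls and attach the methods, database release, cutoffs and control result.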